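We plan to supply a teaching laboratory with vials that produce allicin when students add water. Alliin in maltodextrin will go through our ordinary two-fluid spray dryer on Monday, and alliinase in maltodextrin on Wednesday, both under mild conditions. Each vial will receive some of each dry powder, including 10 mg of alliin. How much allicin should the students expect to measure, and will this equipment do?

Two alliin molecules, each of molar mass 177, give one allicin molecule of molar mass 162. With enough enzyme, allicin mass is therefore 162/354, or 0.46, times the usable alliin mass.

Usable alliin drops below the weighed amount when both ingredients share a three-fluid nozzle, in maltodextrin at equal flows, with enzyme inside. Here they are dried on different days, and such a blend gives about the full yield. The weighed amount can stand, giving 0.46 × 10 = 4.6 mg per vial. Keep the two-fluid dryer, include 1 mg of alliinase per vial and seal the vials dry.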